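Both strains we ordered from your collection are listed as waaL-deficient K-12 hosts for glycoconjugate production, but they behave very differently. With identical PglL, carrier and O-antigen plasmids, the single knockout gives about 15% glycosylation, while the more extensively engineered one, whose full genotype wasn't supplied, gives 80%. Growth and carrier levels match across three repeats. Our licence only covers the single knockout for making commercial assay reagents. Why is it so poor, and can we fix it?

My first suspect is the single knockout's leftover O-antigen (O16) cluster. K-12 makes no O-antigen because wbbL is disrupted, but the remaining genes can suppress PglL glycosylation with some glycans even after waaL is deleted, possibly by diverting precursors or disturbing lipid-linked intermediates. Enterobacterial common antigen (ECA) synthesis also competes for undecaprenyl phosphate and sugar precursors. Extensively engineered hosts often lack these pathways, although that remains an inference until you have the genotype. Request it, or sequence both strains.

There is a good chance of improving it. First check whether your licence permits modified derivatives, and whether the changes you plan are separately protected. If allowed, delete wbbH through wbbL by lambda Red and excise the marker, provided your pathway borrows none of these enzymes, such as the WbbH polymerase. The benefit depends on the system, so compare parent and mutant with identical plasmids and induction, measuring glycosylated fraction and conjugate sugar per litre. If conversion stays low, delete wecG to block ECA, keeping wecA if it initiates your glycan. Delete wcaJ too if colonies are mucoid.

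For a quicker test without chromosome editing, try modest expression of uppS, with and without wecA, against an empty vector. Improvement supports a supply limit. Also compare proteinase K-treated lysates of both strains on an O-antigen blot. Similar ladders would point towards transfer, without clearing the leftover genes, so check the PglL level in each host.

If that falls short, enrich the glycosylated fraction by anion exchange or size exclusion, which may be enough for assay reagents, or ask about extending the licence to the better strain.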